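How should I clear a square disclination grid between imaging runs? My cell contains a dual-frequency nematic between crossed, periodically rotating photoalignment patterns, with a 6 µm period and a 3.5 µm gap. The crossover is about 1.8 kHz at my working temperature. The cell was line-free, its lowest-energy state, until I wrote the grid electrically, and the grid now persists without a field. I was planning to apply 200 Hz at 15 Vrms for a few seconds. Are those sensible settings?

Those settings will stand the bulk director upright, but the grid may partly return after switch-off. Reorienting the bulk does not necessarily carry the cell over the energy barrier between textures, and extra voltage is no dependable fix.

Pass through the crossover first. Although the dielectric anisotropy vanishes there, driving nearby produces strong director fluctuations that destabilize the lines.

1. Apply about 8 Vrms at 5 kHz.
2. Keep that amplitude and lower the frequency to 1 kHz over tens of seconds, watching for fluctuations and line breakup. If lines persist, repeat more slowly or at slightly higher voltage.
3. Stay between 100 Hz and 1 kHz until the cell is mostly vertical and line-free.
4. Turn the drive off and let the cell relax.

Only then should you judge the result. Look without polarizers too, since crossed polarizers can conceal lines in fine patterns. Isolated boundaries between shifted domains are normal, whereas islands of grid mean failure. Neither the best sweep speed nor the failure rate is established, so try several cycles before relying on your settings.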